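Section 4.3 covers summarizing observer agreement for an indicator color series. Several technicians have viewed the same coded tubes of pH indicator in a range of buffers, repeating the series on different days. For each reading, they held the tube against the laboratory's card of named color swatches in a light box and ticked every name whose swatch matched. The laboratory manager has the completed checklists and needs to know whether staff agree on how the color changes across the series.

Correlate the technicians' color-name proportions directly. For each technician, tabulate the fraction of readings on which each name was ticked for each tube. Subtract each name's mean across tubes to isolate the changes. Calculate Pearson's r over matching cells for every pair of technicians, average the results, and jackknife technicians for a confidence interval.

This calculation understates agreement when observers apply words by personal habit, with one choosing "teal" where another chooses "turquoise." Such data call for computing distances between tubes within each observer and correlating those instead. Here, every name is tied to a swatch on a common card, so the columns are already comparable and that extra work is unnecessary.

If agreement is low, split each technician's readings into random halves, correlate the two tables, and estimate reliability as 2r/(1+r). Poor reliability points to inconsistent readings or tubes that changed between days. Good reliability points to systematic differences in matching. Plot each name against pH to locate the tubes on which staff differ.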